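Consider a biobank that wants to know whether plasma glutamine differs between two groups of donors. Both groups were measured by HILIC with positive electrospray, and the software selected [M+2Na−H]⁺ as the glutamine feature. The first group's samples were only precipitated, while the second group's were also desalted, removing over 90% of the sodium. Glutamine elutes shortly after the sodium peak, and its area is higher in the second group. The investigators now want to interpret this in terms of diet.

Notice that glutamine elutes just behind sodium. You might think desalting could only shrink its adduct, making the donor difference more convincing. But sodium also suppresses ionization. Remove most of it, and efficiency can recover while the remainder still forms adducts, so late, polar amino acids can gain area. We expect losses only for early, less polar ones such as leucine. Evidence for this pattern is limited, so prepare one pool both ways and compare absolute areas. Then remeasure both groups with a single preparation before saying anything about diet.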